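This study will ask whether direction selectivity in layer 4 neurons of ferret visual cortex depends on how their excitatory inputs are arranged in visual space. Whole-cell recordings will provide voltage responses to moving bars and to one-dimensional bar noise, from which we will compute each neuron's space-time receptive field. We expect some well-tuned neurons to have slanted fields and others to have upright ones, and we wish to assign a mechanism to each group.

Mechanisms will be assigned from individual inputs. In simulated retinal ganglion cells, differences in input size or surround generate selectivity without a distinctive feature in the postsynaptic voltage map, as do inhibitory differences. Spatial mechanisms also work in cortical models, although whether cortical maps conceal them requires checking.

We will first image glutamate release at entry-side and exit-side inputs in a few neurons during bar noise and flashes. The main analysis will proceed if differences in width, surround and kinetics can be resolved against repeat variability.

Each input will then be mapped with bars perpendicular to the preferred axis, with further orientations to separate size from elongation. Recording will continue until split-half estimates agree. Kinetics will be read at the central position and spatial profile at the response peak. Each property will be regressed against receptive field position along the preferred axis, accounting for neuron and animal.

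Matching excitatory fields will direct attention to inhibition, synaptic weights and already tuned inputs. No input-based mechanism will be rejected because a neuron's voltage map is upright.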